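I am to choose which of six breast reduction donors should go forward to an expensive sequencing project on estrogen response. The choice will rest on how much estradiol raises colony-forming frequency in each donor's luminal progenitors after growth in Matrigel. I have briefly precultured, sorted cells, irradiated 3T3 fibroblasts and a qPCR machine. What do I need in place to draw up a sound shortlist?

My biggest risk is discarding good donors because of what else is in the gel. Irradiated 3T3 feeders nearly double colony-forming frequency in these cultures unaided, and estradiol then adds little. In dense gels without them, the hormone gives about a twofold rise.

So the fibroblasts wait until the final colony assay. I'll put 50,000 progenitors in each well of a 96-well plate on phenol red-free Matrigel, grow them for a week, then give ethanol or 10 nM estradiol for another. Each donor's response is colonies per epithelial cell plated, estradiol divided by vehicle.

Labs get differing results here, so I'll also split one sort, at equal progenitor numbers, with and without 200,000 feeders. A raised baseline and a shrunken ratio would indicate masking.

Flat PGR and TFF1 won't disqualify anyone by themselves. Spare gels get 48 hours of estrogen depletion, then hormone or vehicle, and I'll try PGR, GREB1, H19 and ESR1 as a provisional panel at 24 hours, perhaps also day seven. The shortlist will come from the feeder-free ratios.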